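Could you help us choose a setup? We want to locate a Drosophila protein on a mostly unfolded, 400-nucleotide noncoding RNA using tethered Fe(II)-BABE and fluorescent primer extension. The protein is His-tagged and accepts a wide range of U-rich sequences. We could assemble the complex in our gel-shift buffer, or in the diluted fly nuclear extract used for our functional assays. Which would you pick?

What catches my eye is a tolerant protein facing so much open sequence. When many positions are acceptable and all are vacant, a tethered cutter gets delivered all over the molecule. In buffer, incidental U-rich patches could produce enough cuts to hide your real site.

With a splicing regulator on pre-mRNA, dilute nuclear extract can sharpen the map despite its radical scavengers, probably because other proteins take up the weak sites. I suspect the same for your fly RNA, but it needs checking.

Try 9% extract with 1 mM ATP and 20 mM creatine phosphate, alongside buffer alone. Start with 0.1 µM RNA and both 0.9 and 1.2 µM conjugate. Run mock-conjugated cysteine-free protein in each mixture, and adopt whichever gives the highest reproducible band ratios over that control.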